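Can a test manufacture its own signal? Chemists map DNA with reactions that cut at guanine and adenine, and expect gaps at thymine. But a thymine substitute, aminoallyl-dU, also gets cut, for unknown reasons, and its bands can be misread as guanines. Rules established on ordinary molecules may fail for unusual ones.

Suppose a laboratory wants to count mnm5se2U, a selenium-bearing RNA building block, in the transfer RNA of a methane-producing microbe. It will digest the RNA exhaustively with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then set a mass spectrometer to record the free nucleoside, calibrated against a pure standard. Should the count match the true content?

Here too a familiar treatment meets an exotic residue, which may react in its own way. The enzymes stand in for the cutting chemicals, but this instrument would never display the stray product. The count may be low, making the microbe seem sparing with selenium.

This digestion can release mnm5se2U, like its sulfur relative mnm5s2U, partly as an unidentified substance 154 daltons heavier. Good recovery of added standard cannot exclude that, nor can the near disappearance of undigested two-unit fragments.

The size of any shortfall needs checking in this organism. Search the entire run for positive ions near m/z 506.0, alongside the nucleoside at 352.041 and the two-unit fragment at 658.066. Count all three, and call the total semiquantitative unless each is calibrated.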